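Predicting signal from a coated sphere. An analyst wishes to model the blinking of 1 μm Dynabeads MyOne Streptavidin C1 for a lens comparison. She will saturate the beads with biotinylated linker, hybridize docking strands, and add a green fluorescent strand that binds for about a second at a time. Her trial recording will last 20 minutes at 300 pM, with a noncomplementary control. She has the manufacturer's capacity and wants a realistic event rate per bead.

Capacity is a poor guide to blinking. On C1 beads loaded in this order, counting transient binding, a technique called DNA-PAINT, reveals around a thousand times fewer sites than the manufacturer's figure. The model must therefore be calibrated on the beads themselves.

Group the detections by bead, combine those persisting over successive frames into single events, and remove the control background. Divide the remaining count by on-rate × concentration × time. With the DNA origami value of 10⁶ M⁻¹ s⁻¹, the divisor here is 0.36. Starting from this estimate, simulate binding with an off-rate of 1 s⁻¹ and adjust the site number to match each bead's events. Quote the result as origami-equivalent accessible sites.

Students often ask, "Do we know where all the other sites went?" The cause has not been established. Crowding might keep docking strands from the linkers or fluorescent strands from the docking strands, or coupling might be poor for another reason. The analyst need not wait for an explanation. She should model with her fitted count and the on-rate used to fit it.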